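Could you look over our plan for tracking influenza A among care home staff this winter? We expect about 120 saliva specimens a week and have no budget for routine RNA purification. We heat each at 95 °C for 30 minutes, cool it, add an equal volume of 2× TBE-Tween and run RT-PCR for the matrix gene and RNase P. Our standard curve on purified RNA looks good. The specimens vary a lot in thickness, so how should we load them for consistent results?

Most people would vortex each tube just before pipetting to even it out. That can raise Ct values enough to hide an infection, probably because inhibitory particles get carried into the well.

Finish mixing when you add the buffer, then stand the tubes upright at room temperature for at least five minutes. Transfer 5 µL of the upper liquid into 15 µL of master mix, avoiding the sediment. If you stir a tube up, let it settle again.

This advice comes from limited SARS-CoV-2 work, and results differ between laboratories, so check it for influenza. Before heating, spike a few dozen individual negative salivas with inactivated virus at about a million genome copies per mL. Run each mixed and settled, in replicate, and compare detection rates and Ct values. This also shows whether your primers work in saliva.

Even settled specimens can lose the viral signal while RNase P amplifies normally. A separately spiked aliquot tests for that more directly. If it fails, or a staff member with symptoms tests negative, extract RNA or take a swab.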